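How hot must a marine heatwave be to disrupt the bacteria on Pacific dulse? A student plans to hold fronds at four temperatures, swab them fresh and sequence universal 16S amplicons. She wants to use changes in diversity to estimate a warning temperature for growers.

**What could blur her threshold?** Chloroplast reads reduce bacterial depth. In frozen Palmaria stenogona, swabbing and grinding give more DNA than washing, but larger chloroplast shares.

**How would she wash fronds?** She should shake 1.5–5 g in PBS with 1% BFR Peroxyvir (180 rpm, two hours, 25 °C), discard debris (300 × g, 15 minutes), pellet bacteria (10,000 × g, 10 minutes, 4 °C) and extract with GeneJET Genomic.

**Should she switch immediately?** Fresh Pacific dulse might respond differently. She should sequence triplicates prepared each way with that kit, choosing washing if chloroplast share declines and enough bacterial reads remain.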